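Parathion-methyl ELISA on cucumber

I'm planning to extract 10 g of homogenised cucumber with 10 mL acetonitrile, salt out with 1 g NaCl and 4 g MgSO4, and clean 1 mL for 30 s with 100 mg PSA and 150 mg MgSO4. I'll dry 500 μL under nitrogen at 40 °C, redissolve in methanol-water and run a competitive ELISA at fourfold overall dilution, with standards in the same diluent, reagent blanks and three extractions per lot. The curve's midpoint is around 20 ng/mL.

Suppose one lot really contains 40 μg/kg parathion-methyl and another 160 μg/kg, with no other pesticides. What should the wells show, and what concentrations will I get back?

In a competitive ELISA, pesticide in the sample competes with a hapten conjugate for antibody, so more pesticide gives less colour. Parathion-methyl partitions efficiently into the salted-out acetonitrile and is little retained by PSA. With 10 g extracted into 10 mL, each μg/kg becomes about 1 ng/mL, so fourfold dilution puts your lots at about 10 and 40 ng/mL.

Could residual cucumber material distort binding or enzyme signal? Enough would have to reach the wells to shift the curve appreciably, which is unlikely here. Cucumber is about 95% water with very little fat, the partition leaves proteins and most sugars behind, and PSA removes organic acids and more sugar. Evaporation removes the acetonitrile, the remainder is diluted, and the plate is washed before substrate is added. Any remaining bias should be modest, similar in both lots and small beside a fourfold difference.

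The reagent blanks should therefore be darkest, the 40 μg/kg lot intermediate and the 160 μg/kg lot palest. Assuming a typical curve slope near one, the lots will give roughly two-thirds and one-third of the zero-standard signal, on either side of the midpoint where the assay measures best.

Multiplying the interpolated values by four should return about 40 and 160 μg/kg, within ordinary recovery and assay variation of roughly 10 to 20%, with the two lots clearly separated.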